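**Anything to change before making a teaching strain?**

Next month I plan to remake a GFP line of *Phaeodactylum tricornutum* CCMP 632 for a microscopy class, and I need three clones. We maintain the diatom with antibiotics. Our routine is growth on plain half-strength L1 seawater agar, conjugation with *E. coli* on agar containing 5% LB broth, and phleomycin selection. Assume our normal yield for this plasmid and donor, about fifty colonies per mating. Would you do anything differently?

**Best answer**

Most people would just repeat the routine, and here they would be right.

Plain growth plates become a handicap when you are short of cells or colonies, as when building a library. Antibiotic-maintained CCMP 632 grown for four days with 5% LB in the agar yields more than double the cells, and more than double the colonies per cell after mating. For a demanding job, you would therefore add LB at the growth stage too.

You need three clones and expect about fifty. Yield is not limiting, and any extra colonies would go in the waste, so there is no reason to change media or run a comparison.

Grow the diatoms on your plain plates and mate them on the LB-containing ones for 90 minutes at 30°C in the dark. Let them recover for two days under growth conditions, then spread on LB-free agar with 20 µg/mL phleomycin. After 7–10 days, pick your three fluorescent clones and a few spares.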